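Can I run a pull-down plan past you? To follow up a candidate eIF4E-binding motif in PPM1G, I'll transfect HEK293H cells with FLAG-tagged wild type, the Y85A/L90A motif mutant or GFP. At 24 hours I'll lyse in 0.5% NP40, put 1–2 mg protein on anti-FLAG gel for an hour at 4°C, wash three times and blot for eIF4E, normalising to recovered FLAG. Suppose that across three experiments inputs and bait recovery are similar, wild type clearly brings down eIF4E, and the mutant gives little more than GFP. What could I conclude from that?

Similar inputs and bait recovery make poor expression or inefficient capture unlikely explanations for the lost signal. The GFP control also shows that eIF4E is not simply sticking to the gel, so the difference tracks the two substitutions.

One concern is that replacing tyrosine and leucine with alanine disturbs PPM1G's structure and weakens binding generally. These hydrophobic residues could contribute to packing in the N-terminal part of the phosphatase fold. To explain the result, however, the disturbance would have to almost abolish a binding surface elsewhere while leaving soluble abundance unchanged. Normal recovery argues against gross misfolding, although FLAG capture cannot exclude a subtler change. Since the residues were chosen beforehand as the anchors of a predicted eIF4E-binding motif, loss of that contact is the simpler reading. Retained phosphatase activity or binding to another partner would strengthen it.

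A second possibility is that another protein or RNA bridges the association, since both survive NP40 lysis and eIF4E binds capped RNA. Nonspecific RNA bridging would not readily explain near-complete dependence on these two residues. A specific bridge remains possible, but it would affect only a claim of direct contact.

The supported conclusion is that FLAG-PPM1G associates with eIF4E in HEK293H lysates, and that this association depends strongly on Y85, L90 or both. That is good evidence in favour of the candidate motif mediating the interaction, and the plan is sound for that purpose. Establishing direct docking would additionally take purified proteins, while showing association at native abundance would take an endogenous co-immunoprecipitation.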